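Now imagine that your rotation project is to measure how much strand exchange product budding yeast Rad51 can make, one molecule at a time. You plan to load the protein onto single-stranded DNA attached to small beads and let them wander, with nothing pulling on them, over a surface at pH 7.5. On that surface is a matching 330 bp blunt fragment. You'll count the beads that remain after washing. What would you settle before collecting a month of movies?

The ends of a short target can decide how many tethers you get. With E. coli RecA, blunt ends cut stable capture to about a third of that with single-stranded tails at pH 6.5. That isn't established for Rad51, so check. Make a second target whose anchored strand has 35–40 exposed nucleotides at each end, complementary to the invading strand. Score about 200 encounters on each target, with and without Rad51. If the blunt one gives enough products above background, keep it. If only the tailed one does, collect your movies with tails.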